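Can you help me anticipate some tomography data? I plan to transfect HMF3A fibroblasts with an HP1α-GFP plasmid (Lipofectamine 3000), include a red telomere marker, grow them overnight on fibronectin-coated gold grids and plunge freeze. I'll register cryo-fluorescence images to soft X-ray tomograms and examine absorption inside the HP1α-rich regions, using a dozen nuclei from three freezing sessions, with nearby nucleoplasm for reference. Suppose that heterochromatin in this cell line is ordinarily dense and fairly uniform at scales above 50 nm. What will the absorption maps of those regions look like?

Soft X-ray absorption in the water window mainly follows the local concentration of organic material, so the maps will reflect total protein and nucleic acid, with GFP simply telling you where to look.

The main biological question is whether the marker changes that material. HP1α bridges nucleosomes and can form condensates, so an excess could conceivably reorganize heterochromatin. To turn a uniform region into a visibly patchy one, though, it would have to redistribute a substantial fraction of the mass over distances above 50 nm. At moderate overnight expression, HP1α-GFP mostly exchanges on and off existing heterochromatin and adds little to its total mass. Slight extra compaction is more plausible than a new pattern of dense and sparse domains. I would just pass over exceptionally bright cells with abnormal foci, as usual with transient transfection.

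Your fluorescence images will also be much blurrier than the tomograms, so a region outlined by GFP may include some surrounding nucleoplasm. With blur and registration error of roughly a few hundred nanometres, that can lower the apparent absorption of small foci and the edges of large ones, but should barely affect the interiors of micrometre-sized regions.

Given your assumption, I expect the HP1α-rich regions to appear as continuous, fairly uniform areas that absorb more strongly than nearby nucleoplasm, with softened boundaries. They will carry some fine reconstruction noise, comparable to that in your reference regions, but should show no reproducible internal pattern of dense patches and gaps.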